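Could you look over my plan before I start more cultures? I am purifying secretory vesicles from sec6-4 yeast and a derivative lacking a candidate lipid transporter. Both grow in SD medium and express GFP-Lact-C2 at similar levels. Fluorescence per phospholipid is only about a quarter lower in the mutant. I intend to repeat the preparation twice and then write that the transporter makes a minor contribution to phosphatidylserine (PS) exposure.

Add a sec6-4 cho1Δ strain expressing the same probe to each repeat, growing all three in the same medium with about 1 mM ethanolamine. Its vesicles lack PS but still fluoresce, and that background depends on the medium. Using fluorescence per phospholipid, calculate (mutant − cho1Δ) / (parent − cho1Δ) for each preparation and report the spread.

In SD, background can approach two-thirds of the parent's signal, which would turn your one-quarter drop into a three-quarters loss. That level is provisional, so measure yours before calling the contribution minor.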